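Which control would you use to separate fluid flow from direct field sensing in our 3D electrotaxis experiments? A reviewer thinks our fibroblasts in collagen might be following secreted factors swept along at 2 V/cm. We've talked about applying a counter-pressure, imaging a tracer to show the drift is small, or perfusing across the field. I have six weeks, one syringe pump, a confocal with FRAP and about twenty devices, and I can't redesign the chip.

I'd use counter-pressure, verified by FRAP, because it removes net flow while keeping the field. A tracer alone won't persuade, since even slow drift can skew secreted gradients.

Use four devices to find the reservoir height difference that stops a bleached spot of neutral dextran drifting at 2 V/cm. Then run four each with field alone, field with flow cancelled, pump-driven matched flow alone, and neither, across three cell preparations. Recheck drift after each run.

If directed migration survives cancellation and flow alone doesn't reproduce it, flow isn't the explanation.

Charged factors could still move by electrophoresis, so acknowledge that. If your chip already has side ports, cross-perfusion at several times the drift speed is the better control, since it disrupts those gradients too.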